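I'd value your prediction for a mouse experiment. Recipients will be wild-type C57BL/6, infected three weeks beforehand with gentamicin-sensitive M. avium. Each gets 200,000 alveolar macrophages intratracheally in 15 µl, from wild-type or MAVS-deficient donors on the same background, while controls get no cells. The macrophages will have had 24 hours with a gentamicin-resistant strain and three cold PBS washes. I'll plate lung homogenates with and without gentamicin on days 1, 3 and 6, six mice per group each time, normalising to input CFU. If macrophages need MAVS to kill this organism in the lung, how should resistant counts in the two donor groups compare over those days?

Resistant colonies track the bacteria delivered in donor macrophages, while the no-cell controls reveal any background from the established infection. By three weeks, recipients should have a developing T cell response able to act on the transferred cells.

Unequal donor survival could distort the comparison. However, a dying macrophage does not remove its bacteria from a whole-lung homogenate, since they generally pass to neighbouring phagocytes. Reversing the result would require substantially greater loss of knockout cells followed by efficient killing or clearance of their contents. With matched backgrounds and only six days, there is little reason to expect that. Some transfer into wild-type host cells is likely in both groups and would mainly narrow the gap.

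Wild-type surroundings could also supply interferon that the knockouts fail to make. This might soften the phenotype, but would not erase it if the macrophages themselves need MAVS, as supposed.

Resistant counts, normalised to each donor preparation's own input CFU, should therefore be similar on day 1, begin to separate around day 3, and be higher with MAVS-deficient donors by day 6. Wild-type counts should fall or be restrained, while knockout counts fall less, persist or rise. The gap will probably be modest because M. avium grows and is killed slowly.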